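Someone assaying amyloid aggregates would naturally assume that spinning brain extracts harder leaves the ranking of mouse models intact. Yet a model with loose plaques can rank highest after a moderate spin and lowest after ultracentrifugation, probably because its plaques break into fragments that only the harder spin removes.

Lipid analysts remove fat by shaking an extract with hexane and watery methanol, then discarding the hexane. Phospholipids stay behind, but the less polar ceramides partly leave with the fat. Both cleanups take away one particular kind of target.

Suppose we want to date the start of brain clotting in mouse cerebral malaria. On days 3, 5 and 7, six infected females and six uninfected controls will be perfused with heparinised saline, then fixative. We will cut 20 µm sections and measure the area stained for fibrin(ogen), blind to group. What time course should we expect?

This plan also discards material before measuring, so whatever leaves most easily will be underrepresented.

| Cleanup | Retained | At risk |
|---|---|---|
| Hard spin | Small aggregates | Probable plaque fragments |
| Hexane partition | Phospholipids | Ceramides |
| Perfusion | Lodged thrombi | Drifting coagula |

In this model, the earliest coagula are mobile and transient, and can be present by day 3. Flushing probably removes them, while heparin suppresses clotting. Expect little early staining and a clear rise only later, perhaps misplacing onset by days. Identically perfused controls cannot expose the loss.

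Timing onset needs a readout without perfusion. Unlike a pellet, a dissolving clot cannot reliably be saved for assay, so watch it in place. Omit heparin, inject fluorescent fibrinogen 48 and 24 hours beforehand, and record 15–45-minute two-photon series through thinned skull in both groups. Score moving and stationary aggregates separately, and sample earlier if day 3 is positive.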